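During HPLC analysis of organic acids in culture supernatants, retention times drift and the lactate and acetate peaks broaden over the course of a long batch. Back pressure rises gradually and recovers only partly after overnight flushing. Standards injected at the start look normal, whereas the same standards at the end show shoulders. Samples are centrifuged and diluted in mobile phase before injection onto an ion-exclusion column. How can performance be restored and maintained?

The likeliest cause is fouling by proteins and fine debris that survive centrifugation, so clean the column and improve sample preparation.

First, remove any guard cartridge and inject a standard. If pressure and peak shape recover, replace the guard. Otherwise, work through these steps, checking your column's limits:

- For fouling, backflush to waste at 0.2 mL/min and 60 °C with 5% acetonitrile in 5 mM sulfuric acid for four hours, then overnight with up to 30% if permitted. Avoid methanol.
- If retention remains shifted, medium cations have probably displaced hydrogen ions on the resin. Regenerate overnight with 25 mM sulfuric acid, then re-equilibrate.
- If shoulders persist at normal pressure, suspect an inlet void, which usually means replacing the column.

Diluting in acidic mobile phase can precipitate protein after you have centrifuged, so change the order. Acidify supernatants to about pH 2, chill in capped tubes for 30 minutes, spin at 15,000 × g for 10 minutes and filter at 0.2 µm. For rich media, use 3 kDa centrifugal filters, rinsed first because their glycerol preservative elutes near lactate. Check recovery with a spiked sample.

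Run with an inline filter and a hydrogen-form guard, inject only 10 µL, and include a standard every ten samples. Change the guard when pressure rises about 10% or peaks begin to broaden.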